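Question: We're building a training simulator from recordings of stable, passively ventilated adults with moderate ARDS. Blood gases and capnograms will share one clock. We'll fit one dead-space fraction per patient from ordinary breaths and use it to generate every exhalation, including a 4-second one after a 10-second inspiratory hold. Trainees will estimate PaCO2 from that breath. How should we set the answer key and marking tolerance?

Best answer: Mismatched timestamps are the familiar hazard in fitting such recordings, but your shared clock deals with them.

Before setting marks, notice that a parameter fitted in one operating regime is being used in another. A fitted constant can absorb processes that simply lacked time to finish, and it then fails when the system is allowed to wait.

Your fraction probably absorbs incomplete gas mixing, closed or slowly emptying units, and analyser lag. It can generate post-hold readings that are 5 mm Hg or more too low. The key would then reward an upward correction that overestimates PaCO2 in real patients.

Model that breath separately, because a 10-second hold with a 4-second expiration eliminates the average gap even in non-severe ARDS. Generate its final value as pre-hold PaCO2 plus 1–2 mm Hg, with random error of SD about 3.3. Key the answer to the displayed value, or 1–2 below it, and accept roughly ±6.5 around the true PaCO2. These figures are provisional, so test them against real holds kept out of the fitting.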